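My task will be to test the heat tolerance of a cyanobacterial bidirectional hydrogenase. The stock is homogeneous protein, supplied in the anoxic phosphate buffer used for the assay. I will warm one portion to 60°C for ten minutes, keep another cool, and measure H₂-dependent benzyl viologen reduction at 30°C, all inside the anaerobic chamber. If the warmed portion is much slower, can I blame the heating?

Air leaking in during warming is the obvious worry, but both tubes stay in the chamber. I am, however, interpreting a low signal, and those can arise when substances accompanying a sample hinder its reaction. Cleared extracts of this enzyme can read low and stall within about half an hour, probably from small inhibitors or residual oxygen. That is why they get anoxic desalting; the 2.5 mM reduced glutathione added afterwards probably aids reactivation, a separate benefit that is untested with pure enzyme and that both my portions would equally go without.

That explanation needs something carried in from the cells. My stock is pure protein in the assay's own anoxic buffer, so the lysate is already gone, and a desalting column would merely exchange that buffer for more of the same.

I will assay both portions directly, at equal protein and with the usual blanks and replicates. If the warmed one is consistently slower, I will conclude that heating lowered its activity under these conditions.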